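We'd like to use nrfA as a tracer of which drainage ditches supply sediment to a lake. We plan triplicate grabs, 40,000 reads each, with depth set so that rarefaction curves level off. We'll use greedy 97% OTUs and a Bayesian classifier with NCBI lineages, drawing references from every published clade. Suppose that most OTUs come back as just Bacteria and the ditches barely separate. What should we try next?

Many people would order more sequencing, but with curves that have levelled off, extra reads would add little.

What catches my eye is that you're sorting one kind of thing with categories made for another. Organism names summarise genes well only when the genes have followed the organisms' descent. Otherwise, one name covers dissimilar sequences, and similar sequences go by many names, leaving a classifier little to agree on.

A single nrfA clade may have hosts in several phyla. An OTU typical of one ditch would probably spread its bootstrap support across them and join the same nameless category as OTUs from other ditches. The sources would look too alike, and you might abandon a usable tracer.

So rebuild the taxonomy with the nrfA clade prefixed to every rank, which lets support collect on the clade when the phylum is in doubt. Use a protein tree to place each gene copy, whatever its organism is called. Keep environmental clones that fall inside clades, padding their missing ranks. Write `CladeX_Bacteria;CladeX_Phylum;` and continue to genus, then classify from a starting cutoff of 50, checking errors on held-out references.

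Relabelling won't change distances between OTU profiles, so treat the poor separation too. Greedy clustering can obscure differences in this gene. Switch to OptiClust at 97%, and see whether the ditches separate consistently across about ten rarefactions of the full table.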